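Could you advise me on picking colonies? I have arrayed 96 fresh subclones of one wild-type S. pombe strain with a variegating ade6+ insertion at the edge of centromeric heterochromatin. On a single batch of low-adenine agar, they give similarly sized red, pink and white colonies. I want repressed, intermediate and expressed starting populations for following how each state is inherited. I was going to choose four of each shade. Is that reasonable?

Yes, go ahead and choose by shade. Pink becomes a poor guide when you shortlist across a deletion library, possibly because different mutations alter pigment independently of silencing. Growth without adenine is the better criterion there. Your subclones share one genotype and one medium, so there are no differing deletions to confuse the reading, and colour is the usual indicator of expression state. Photograph the array, pick your four red, four pink and four white clones, and replate them on low adenine. Then count colours and sectors among their descendants at equal colony ages.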